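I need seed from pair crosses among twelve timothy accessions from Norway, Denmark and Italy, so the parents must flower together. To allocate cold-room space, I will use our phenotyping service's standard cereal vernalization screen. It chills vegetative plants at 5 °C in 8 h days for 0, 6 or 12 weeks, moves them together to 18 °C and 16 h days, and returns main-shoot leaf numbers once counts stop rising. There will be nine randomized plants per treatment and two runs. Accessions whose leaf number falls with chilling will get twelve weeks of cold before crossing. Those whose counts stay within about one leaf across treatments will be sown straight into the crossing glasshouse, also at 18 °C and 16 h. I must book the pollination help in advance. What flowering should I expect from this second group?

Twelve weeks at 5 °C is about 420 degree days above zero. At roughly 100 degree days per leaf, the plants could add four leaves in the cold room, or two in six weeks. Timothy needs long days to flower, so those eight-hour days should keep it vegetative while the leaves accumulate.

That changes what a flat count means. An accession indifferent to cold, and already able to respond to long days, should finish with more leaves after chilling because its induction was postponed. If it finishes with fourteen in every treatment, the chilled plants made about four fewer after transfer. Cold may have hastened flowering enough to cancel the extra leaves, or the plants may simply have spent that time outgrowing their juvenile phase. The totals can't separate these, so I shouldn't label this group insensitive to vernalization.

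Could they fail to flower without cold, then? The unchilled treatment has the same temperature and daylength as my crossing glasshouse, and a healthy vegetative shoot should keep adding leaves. But is a head the only thing that can stop the count? In a cereal, the last leaf is normally a flag leaf. Timothy is a perennial, and its main shoot could stall with a vegetative apex while growth moves into side tillers. An unchilled plant that never flowers could then return the same number as a chilled plant that heads promptly. Replication would simply reproduce that match, and my glasshouse would reproduce the failure.

So the cold requirement of this group is undetermined. Some may flower readily, but others may head weeks late or never at sixteen hours, and I would worry most about the Norwegians. I won't book help on leaf counts. I'll ask the service to keep the plants for about three months after transfer and record the proportion heading and the anthesis dates in every treatment. Only accessions that head promptly and fully without cold will be sown directly. The rest will get twelve weeks of chilling, and I'll count back from the recorded dates to align each pair.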